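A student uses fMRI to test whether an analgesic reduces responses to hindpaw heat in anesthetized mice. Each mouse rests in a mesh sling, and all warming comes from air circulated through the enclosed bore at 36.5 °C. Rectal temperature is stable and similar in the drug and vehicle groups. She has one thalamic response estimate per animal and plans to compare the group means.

Question 1. Under what conditions can keeping a mouse warm add an unintended painful stimulus?

Answer. This happens when a small heated surface must replace heat lost to cooler surroundings from the rest of the body. The contact may then exceed the roughly 40–42 °C threshold of heat nociceptors while the core remains normal.

Question 2. Do those conditions hold in her experiment?

Answer. They do not. Her only source of warming is air at 36.5 °C, which surrounds the animal and limits its heat loss. The sling has no heater, and that air cannot drive it into the noxious range. She can accept the rectal records as ordinary evidence of adequate warming.

Question 3. How should she proceed?

Answer. She should make the planned comparison, treating each mouse as one observation. After routine checks of image quality, breathing and stimulus delivery, she can use Welch's t-test if its assumptions are reasonable and report the difference with a confidence interval. The warming arrangement belongs in her methods and calls for no correction.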